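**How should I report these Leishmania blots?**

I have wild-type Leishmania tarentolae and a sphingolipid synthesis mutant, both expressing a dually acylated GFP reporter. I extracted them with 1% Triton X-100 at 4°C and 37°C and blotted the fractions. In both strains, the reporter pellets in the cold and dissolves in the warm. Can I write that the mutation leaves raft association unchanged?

**Best answer:** "Unchanged" could misdescribe a large loss of association. Cold lets even loosely held protein pellet, and 37°C releases even tightly held protein, so quite different strains can give matching blots. You need a temperature between them, where normal association holds but weakened association fails.

Try several on wild type and take the one where the reporter just starts dissolving. Begin around 20°C, though that value has little evidence behind it. Fix temperature and timing before testing the mutant.

1. Suspend washed, mid-log cells at 10⁷/mL in 150 µL of temperature-equilibrated 1% Triton X-100 in PBS. Hold for 10 minutes in a controlled block.
2. Spin at 1,000 × g for 5 minutes, save the supernatant, and resuspend the pellet in 150 µL of extraction buffer.
3. Clear the supernatant at 17,000 × g for 10 minutes at the extraction temperature.
4. Blot equal volumes and compare background-subtracted pellet/soluble ratios by Welch's t-test, using at least three biological replicates.

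Keep both original temperatures, and include cytosolic GFP cells to check lysis. Extra solubility only in the middle means association is weakened but still present.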